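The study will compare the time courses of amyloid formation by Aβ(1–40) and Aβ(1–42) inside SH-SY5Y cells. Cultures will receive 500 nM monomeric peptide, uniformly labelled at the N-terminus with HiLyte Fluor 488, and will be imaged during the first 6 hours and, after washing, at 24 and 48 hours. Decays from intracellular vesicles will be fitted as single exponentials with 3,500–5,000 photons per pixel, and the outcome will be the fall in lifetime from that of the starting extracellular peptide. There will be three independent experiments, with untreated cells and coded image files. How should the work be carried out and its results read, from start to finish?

The dye reports packing through self-quenching, so concentration in vesicles could in principle imitate aggregation. Free dyes must approach within a few nanometres, however, which requires roughly millimolar concentrations. Even hundredfold accumulation gives only 50 µM, with a spacing of roughly 30 nm. Membrane clustering could contribute locally, but simple crowding is unlikely to dominate.

The vesicle also changes the dye's surroundings. HiLyte 488 is largely insensitive to endosomal acidity, while refractive index may shorten its lifetime by a few percent. That offset should appear on entry and be similar for both peptides, so it would not explain progressively diverging curves.

Tubes and dishes can adsorb peptide or seed aggregation, particularly of Aβ(1–42). Fresh monomer, low-binding plastic and a check that the medium's lifetime remains stable keep this risk small.

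The comparison can proceed as planned. Monomer and fibril standards and the instrument response should be measured first. Cells are then imaged through six hours, washed, and imaged at 24 and 48 hours at constant temperature and low excitation power. The photon counts are adequate for single-exponential fits, which should be summarised per cell and then per experiment. The earliest vesicle readings, alongside a sparsely labelled sample, show any environmental offset. A progressive further fall towards the fibril standard indicates aggregation, most likely earlier for Aβ(1–42), with Aβ(1–40) lagging. Post-wash points describe retained peptide, and the lifetimes indicate relative packing rather than a percentage of amyloid.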